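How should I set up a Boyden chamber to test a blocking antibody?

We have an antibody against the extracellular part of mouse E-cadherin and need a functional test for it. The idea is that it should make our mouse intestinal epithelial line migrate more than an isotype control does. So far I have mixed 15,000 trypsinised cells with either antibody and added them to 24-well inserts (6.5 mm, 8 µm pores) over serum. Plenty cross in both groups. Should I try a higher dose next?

Seed more cells and let them starve on the membrane until they have formed junctions, and only then add the gradient. Do this before changing the dose. Trypsin has already separated your isotype controls, and sparse seeding keeps them apart, so the antibody may have almost no adhesion left to block. Even a good antibody could look inactive.

Start by washing the detached cells into serum-free medium with no insulin or IGF1, since both can hinder junction formation. That includes ITS supplement. Split the suspension and add blocking or isotype antibody at equal concentrations, using azide-free stocks. Keep them present throughout, so that you are testing whether the antibody prevents contacts from forming.

Put about 40,000 cells in 100–200 µL into each insert. That is roughly 120,000 per cm², and neighbours should touch. Stand the inserts in 600 µL of serum-free medium for 12 hours. There must be no attractant below during this wait, or cells may leave before they connect.

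Next, fix a spare insert from each group to see how many crossed early. Lift the others into wells containing 10% serum without disturbing the layer or adding serum above. Allow about 6 hours for a quick line or 10–24 for a slow one. Fix, wipe the upper face and count the lower one. Your readout is the antibody count divided by the isotype count from the same run.

I am extrapolating from the loss of another adhesion protein in melanoma, so verify this in your cells. Pilot the density and waiting time until the isotype group stays viable and shows α-catenin at cell borders, as some cell types may not form junctions when starved. Then compare both treatments at high and low density, settled and unsettled, with equal total starvation. If contacts hold the cells back, sparse or unsettled isotype controls should catch up with the blocked cells. Don't reject the antibody until you have seen junctions in those controls.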